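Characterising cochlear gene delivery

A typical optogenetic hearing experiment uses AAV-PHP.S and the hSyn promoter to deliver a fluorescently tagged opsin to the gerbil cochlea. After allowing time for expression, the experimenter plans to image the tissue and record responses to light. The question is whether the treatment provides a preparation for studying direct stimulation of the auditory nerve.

Look beyond the ganglion. Despite its neuronal promoter, at least one such vector labels inner hair cells in both neonatal and adult gerbils, including most of those in a neonatally injected ear.

Stain for reporter, calretinin and parvalbumin, and count total and labelled inner hair cells in about three treated ears and one from an untreated animal. Positive cells exceed mean non-neural background plus two standard deviations. Accept sparing when neurons are labelled and the row is intact and negative. If hair cells are labelled, report both populations and control for their contribution.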